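A hasty reader of light-scattering traces would declare a thawed protein safe once an additive stopped the signal from rising. Yet a low dose can merely halt the growth of clumps that have already formed. Preventing them takes far more additive, and centrifuging the sample may reveal that almost nothing remains dissolved.

Similarly, gadolinium makes the pond animal Hydra display more of the cups with which its cells swallow fluid, without detectably adding dye-filled vesicles. The cups may stall, or the dye may go unseen. In both cases, an encouraging sign promises more than the final measurement supports.

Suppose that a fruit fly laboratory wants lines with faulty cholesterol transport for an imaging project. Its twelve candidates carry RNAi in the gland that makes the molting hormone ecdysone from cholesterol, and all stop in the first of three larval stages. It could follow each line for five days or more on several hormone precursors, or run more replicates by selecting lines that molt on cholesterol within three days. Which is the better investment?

The quicker screen also accepts a modest achievement as proof of a larger one. A single molt is its flat trace or its cup, while sustained development is the dissolved protein or filled vesicle. Extra cholesterol can get most larvae through one molt even when their whole hormone pathway is weak, probably because some enzyme activity survives RNAi. The imaging project could fill up with lines whose transport is sound.

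Take the longer route, since outperforming unsupplemented larvae at the second stage cannot identify the fault. On day 5 at 25°C, compare the fraction reaching the third stage on each precursor with that on ecdysone itself. Set aside lines whose rescue leaps at a later compound, suggesting a limiting conversion, or improves gradually, suggesting widespread weakness. Keep those that go on to develop essentially normally on cholesterol.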